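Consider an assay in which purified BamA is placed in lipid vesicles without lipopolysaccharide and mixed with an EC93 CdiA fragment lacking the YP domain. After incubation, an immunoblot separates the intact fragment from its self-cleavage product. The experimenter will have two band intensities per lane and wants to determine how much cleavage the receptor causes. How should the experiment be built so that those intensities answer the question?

Make the vesicles from DMPC (14:0 phosphatidylcholine), both with and without BamA. The need for this follows from what the bands contain.

Let U be the intact signal and P the product signal. If the antibody detects both equally, the fraction cleaved is f = P / (P + U).

Some product forms without receptor. For a given lipid L, call that fraction b(L), and call the extra cleavage with BamA r(L). Then:

f(L) = b(L) + r(L)

Empty liposomes supply b(L), so the desired quantity is r(L) = f(L) − b(L).

Subtraction removes the background, but it does not remove the dependence on L. In E. coli polar extract, r can be undetectable with proteins that give a large r in DMPC. This is an observed difference whose cause is unknown. A zero in extract therefore cannot establish inactivity. Nor can extract's success in barrel folding supply the missing assurance, because that measures a different activity.

The two terms are obtained as follows.

1. Add 40 µl of sonicated 20 mg/ml DMPC to 200 µl of 10 µM refolded BamA in Tris-buffered saline, pH 8.0, with 0.03% dodecyl maltoside. Omit BamA from a parallel tube.
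2. Dilute each with 8 ml of the saline, chill on ice for 30 minutes, and ultracentrifuge for two hours. Resuspend in 200 µl and sonicate to translucency.
3. Incubate 1 µM fragment, diluted from urea, with about 2.5 µM BamA or equivalent empty vesicles for four hours. Keep to 25 °C, as DMPC melts near 24 °C.
4. Blot and calculate both fractions, expecting f above 0.7 and b near 0.1.
5. Verify that the binding mutant W1519A gives f close to b, and that a cleavage-site mutant gives no product.

When those controls hold, report f − b as the receptor-dependent cleavage in DMPC.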